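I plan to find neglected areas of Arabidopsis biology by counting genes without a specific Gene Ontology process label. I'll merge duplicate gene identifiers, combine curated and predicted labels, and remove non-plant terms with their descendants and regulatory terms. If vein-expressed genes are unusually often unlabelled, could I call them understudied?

Duplicate records could distort such a count, but you are merging them. What concerns me is that labels must pass an all-or-nothing test before being counted. A test drawn from familiar cases undercounts the unfamiliar ones. Biochemists who consider only perfect matches to an antibody's target motif likewise overlook the partial matches it really detects.

Your overlooked class is plant terms tied to animal ones. Regulation of vasculature development is used in plants, although the process it regulates has been restricted to vertebrates. Your filter could therefore create the apparent neglect.

You can't conclude anything until you recount without that pruning. Allow every term experimentally supported across green plants, plus plant-only terms and ancestors. Review constraint violations one by one, retaining real plant processes. Convert disallowed predictions to their most specific allowed ancestors, marked as hypotheses, and see whether the vein genes still stand out.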